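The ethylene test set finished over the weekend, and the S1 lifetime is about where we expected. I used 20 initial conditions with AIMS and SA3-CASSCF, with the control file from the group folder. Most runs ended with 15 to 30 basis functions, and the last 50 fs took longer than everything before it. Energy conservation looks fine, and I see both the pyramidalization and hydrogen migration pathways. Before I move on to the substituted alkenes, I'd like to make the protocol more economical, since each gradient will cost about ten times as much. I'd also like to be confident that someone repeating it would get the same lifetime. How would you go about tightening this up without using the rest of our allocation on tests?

I'd try stochastic selection (SSAIMS), which discards uncoupled groups of basis functions and should cut that expensive tail. Test it on ethylene, using your finished runs as the reference.

- Rerun the same 20 initial conditions with three seeds each. Use AIMSWISS if your build has it, since it needs no selection threshold. Otherwise, compare two thresholds tenfold apart.
- Stop runs once about 95% of the population reaches S0, and stop propagating uncoupled ground-state functions unless you need products.
- Bootstrap the lifetime over initial conditions. Twenty often leaves 10 to 20% uncertainty, so accept settings that shift it by less, and spend the savings on more samples.

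If you're using FMS90, check that the inherited omax is about 0.4 to 0.6. It sets both minimum parent-child overlap and maximum overlap with existing functions, so either extreme can block spawns and slow decay.

Archive the inputs, seeds, code version and fitting script, then check the active space and timing on two or three substituted runs before production.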